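Two flasks of one mosquito cell line can both harbour a densovirus, although only one yields viral small RNAs. Sequencing those RNAs reveals a virus only if the cell's silencing machinery processes it, which probably varies between stocks.

In plant roots, a membrane lipid can increase greatly while the fluorescent probe meant to follow it remains in the cytosol. The reason is unresolved, though competition or rapid turnover might contribute. Each negative reflects a failed link between the event and its reporter.

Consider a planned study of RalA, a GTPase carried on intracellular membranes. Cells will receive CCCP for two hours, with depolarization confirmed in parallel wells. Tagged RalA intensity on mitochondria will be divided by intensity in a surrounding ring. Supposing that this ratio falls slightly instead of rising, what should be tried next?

The vulnerable link here, equivalent to RNA processing or probe binding, runs from reaching an organelle to overlapping it. Unlike those failures, this one has a known geometric explanation. After CCCP, Ral tends to accumulate in puncta beside mitochondria, where the ring counts it as background. Recruitment can therefore masquerade as departure.

Reanalyse the images before changing the dose. Plot both channels along lines crossing mitochondria and, if the peaks are displaced, measure puncta-to-mitochondrion distances in treated and control cells. Recruitment should shorten them beyond what random repositioning within the same region gives. Report such a result as accumulation near mitochondria, without claiming contact.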